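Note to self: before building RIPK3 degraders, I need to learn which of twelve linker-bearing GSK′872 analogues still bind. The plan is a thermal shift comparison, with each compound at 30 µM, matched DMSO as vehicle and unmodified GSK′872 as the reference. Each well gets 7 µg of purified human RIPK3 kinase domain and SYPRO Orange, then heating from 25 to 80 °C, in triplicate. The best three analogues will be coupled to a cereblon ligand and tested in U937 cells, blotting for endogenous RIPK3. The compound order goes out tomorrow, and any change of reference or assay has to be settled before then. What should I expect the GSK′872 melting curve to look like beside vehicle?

Seven micrograms of a kinase domain of roughly 35 kDa is about 200 picomoles, or 8 to 10 µM in a typical well. At 30 µM, GSK′872 is in about threefold excess and far above the concentration needed to bind RIPK3, so the ATP pocket should be essentially full. A ligand that prefers the folded state makes unfolding harder, which points to a curve shifted to the right.

If I ran this properly and saw no shift, my first suspect would be the protein. A partly unfolded or aggregated kinase domain binds SYPRO Orange before heating, giving a bright baseline and little transition for any ligand to move. RIPK3 does assemble into amyloid, but that is driven by the RHIM region, which this construct lacks. A poor batch remains possible, though nothing here suggests one, and changing the reference would not cure it.

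Could the compound bind without stabilizing? GSK′872 can promote RIPK3-dependent apoptosis, which hints at a conformational change. However, that involves the full-length protein recruiting partners, and gives me little reason to expect a less stable isolated domain. Optical interference also seems unlikely to erase a whole transition at this concentration and the dye's visible wavelengths, while matched DMSO accounts for solvent effects.

For the analogues, shifts will only roughly track affinity, so I would treat differences within replicate scatter as ties. That is adequate for choosing three binders, since the U937 blots will decide whether they make useful degraders.

I expect vehicle to give a sigmoidal fluorescence rise followed by a decline as the protein aggregates, and GSK′872 to give a similar curve with its midpoint clearly higher, perhaps by 5 to 10 °C. I am fairly confident of the direction and much less sure of the size. I will place the order with the reference and assay unchanged, and look for a low baseline and clean transition in the vehicle wells before ranking anything.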